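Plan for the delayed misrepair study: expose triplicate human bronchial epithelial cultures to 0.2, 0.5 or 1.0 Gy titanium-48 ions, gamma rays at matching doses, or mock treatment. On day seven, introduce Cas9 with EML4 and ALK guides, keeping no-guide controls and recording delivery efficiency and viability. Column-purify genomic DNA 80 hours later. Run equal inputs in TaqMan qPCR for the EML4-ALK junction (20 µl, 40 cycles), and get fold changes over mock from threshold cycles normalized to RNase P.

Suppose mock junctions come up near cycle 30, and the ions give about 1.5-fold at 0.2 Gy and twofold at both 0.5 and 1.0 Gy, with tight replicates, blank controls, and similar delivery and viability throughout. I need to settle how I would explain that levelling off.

Before explaining the plateau biologically, consider whether the PCR could create it. Your changes move the junction from cycle 30 to about 29.4 and 29, representing very roughly hundreds of copies, far from saturation. Imperfect efficiency would rescale the effect slightly, with one cycle meaning 1.8-fold at 80% efficiency, but would not make different amounts look identical. Hiding a further doubling would take a full cycle of junction-specific inhibition only at 1.0 Gy, which is implausible with equal, column-purified inputs.

Selection deserves more thought. Heavily damaged cells may arrest or disappear before day seven, leaving cultures with normal viability. Similar delivery and viability argue against gross toxicity during the assay, although earlier losses could trim the top dose. Cell counts over that week would indicate how much.

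Particle statistics also offer a natural ceiling. Assuming roughly 100–200 keV/µm and a nuclear area of 100 µm², about 45–70% of nuclei are traversed at 0.2 Gy, 80–95% at 0.5 Gy and over 95% at 1.0 Gy. The last dose step therefore mostly adds tracks to cells already hit.

I would report the levelling off as real: a persistent increase in Cas9-induced rearrangement that saturates near twofold by about 0.5 Gy. A reasonable working explanation is that one or a few traversals induce a misrepair-prone state, with further hits adding little. Present that mechanism as a hypothesis, since saturating bystander signalling or selection could contribute, and recalculate the hit fractions using your actual beam and nuclear size.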